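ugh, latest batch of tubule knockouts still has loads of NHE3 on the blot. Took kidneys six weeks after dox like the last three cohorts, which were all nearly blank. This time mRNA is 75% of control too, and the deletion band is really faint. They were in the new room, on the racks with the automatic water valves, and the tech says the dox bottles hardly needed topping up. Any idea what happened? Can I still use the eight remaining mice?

They almost certainly drank from the automatic valves and got very little dox. The barely touched bottles, faint deletion band and preserved mRNA all fit poor induction. Ask the facility whether the valves were accessible during dosing.

The remaining eight should be usable after reinduction, since their unrecombined alleles are still floxed. Have the valves removed or move the cages to a bottle-only rack, then repeat your full course (typically 2 mg/mL dox in 2 to 5% sucrose for two weeks, protected from light and changed every two or three days). Weigh mice and bottles for the first few days, expecting roughly 3 to 5 mL per mouse daily, or more with sucrose. If the valves must stay, use 625 mg/kg dox chow. Treat the controls identically.

Wait your usual six weeks, and confirm the deletion band and NHE3 loss in every mouse at harvest. Before an expensive experiment, it may be worth sacrificing one a week after dox to check DNA and mRNA. These mice will be older, with some cells deleted earlier, so use age-matched controls and check that they agree with previous cohorts before pooling. Exclude the kidneys already harvested as a failed induction.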